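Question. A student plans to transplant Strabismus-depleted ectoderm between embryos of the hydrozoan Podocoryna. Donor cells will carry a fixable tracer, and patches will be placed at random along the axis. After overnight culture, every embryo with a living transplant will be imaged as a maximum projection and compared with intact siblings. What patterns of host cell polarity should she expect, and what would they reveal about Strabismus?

Model answer. Confusing donor with host cells is the familiar concern, but the tracer distinguishes them. More serious is that the control omits the transplant altogether. Material introduced into a system can have effects regardless of the property under test, and such a control assigns them all to that property. For example, untagged delivery particles can give light in an assay for tagged protein, so a buffer blank makes the particles' own signal look like cargo.

Here the transplanted tissue could supply the signal, leading her to overstate the gene's influence. In the related Clytia, incompletely integrated grafts can behave as aboral poles without knockdown, probably through strain or altered adhesion, and organise even distant cells radially. Core polarity knockdowns instead reverse aboral neighbours, spare oral and lateral ones, and give no reversal near the Wnt3 source. She might therefore see radial poles, one-sided reversal and unchanged fields, although the evidence is thin and its extension to Podocoryna is a suspicion.

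To settle it, she should make numerous grafts lacking only the knockdown, image cortical actin in uncompressed embryos, and score integration in three dimensions before polarity. Grafts that protrude, form rosettes or have elongated cells around their borders should be reported separately. She should record distance from the oral Wnt3 source, and attribute to Strabismus only patterns found around flush, unflagged knockdown grafts and absent from matched controls.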